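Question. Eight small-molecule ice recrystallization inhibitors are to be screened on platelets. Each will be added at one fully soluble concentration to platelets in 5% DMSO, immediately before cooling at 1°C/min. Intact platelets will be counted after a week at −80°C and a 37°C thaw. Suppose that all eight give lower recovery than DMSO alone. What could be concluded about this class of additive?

Model answer. A failure to dissolve, the usual worry in a compound screen, is excluded by the stated solubility.

However, all eight tests share one dose level apiece and no preincubation. Where an additive's effect depends on its previous contact with cells, a single schedule can make a protectant look injurious. Eight failures could then reflect one procedural choice.

Red cells slowly frozen in glycerol show that this is possible. With 110 mM β-PMP-Glc, they fare better than controls after 5–10 minutes at room temperature, but 10–20 percentage points worse after immediate freezing or incubation on ice. Halving the dose can also reverse the benefit. As the cause is unknown, platelets may or may not behave similarly, but dismissing the class would risk losing useful compounds.

One could conclude only that these doses reduce recovery when added just before cooling. Each compound should be retested after 0, 5, 10 and 30 minutes, warm and cold, with staggered starts. Every condition needs a matched DMSO control, especially because chilling itself affects platelets. Doses should then be varied in both directions, without assuming that partial exposure gives partial protection, and each compound's conditions chosen by post-thaw recovery.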